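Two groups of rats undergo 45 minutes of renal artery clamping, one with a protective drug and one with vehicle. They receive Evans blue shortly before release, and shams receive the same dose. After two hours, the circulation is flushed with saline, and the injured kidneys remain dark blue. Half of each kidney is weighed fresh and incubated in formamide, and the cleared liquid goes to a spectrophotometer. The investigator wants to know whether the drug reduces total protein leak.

Most people would take the amount of dye as the measure of leak, and here that is right. Dye misleads when thin paraffin sections are viewed in brightfield, where leaked label can be invisible and albumin immunostaining is needed. These samples are extracted from fresh bulk tissue, so the usual calculation follows.

Evans blue binds circulating albumin and accompanies it out of leaking vessels. Flushing removes dye from open vessels, and formamide then dissolves what the tissue retains. Absorbance at 620 nm is proportional to the dissolved concentration within the linear range.

For standards in formamide with slope k, the concentration is C = (sample absorbance − blank absorbance) / k. An extract of volume V contains C × V of dye. Dividing by tissue mass m gives retained dye = C × V / m, multiplied by any dilution factor.

Report micrograms per gram and compare drug with vehicle, using shams as the baseline. Keep dose, circulation time and flushing consistent, since any blood left behind also contributes dye.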